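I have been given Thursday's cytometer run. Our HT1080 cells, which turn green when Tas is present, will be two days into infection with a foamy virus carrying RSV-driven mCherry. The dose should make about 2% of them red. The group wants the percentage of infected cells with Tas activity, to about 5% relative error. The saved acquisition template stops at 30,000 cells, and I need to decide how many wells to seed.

Even in permissive cells, expect only about one constitutively marked cell in ten to show Tas activity at two days. RSV can drive mCherry while the weak internal promoter stays off or the genome is defective. A Tas-linked marker would give high overlap simply by hiding those cells.

That means our template would catch about 60 double-positives. The relative error is roughly sqrt((1 − p)/k), where p is the green share of red cells and k is the double-positive count, so I would get 12%. I need k near 400. With red fraction f, the total is N = k/(f × p) = 400/(0.02 × 0.1), or 200,000 cells per sample. I will seed enough to recover that after losses.

The one-in-ten guide has a narrow basis, so I will check f and p on a spare well first. I also want an unrelated vector constitutively expressing linked RFP and Tas to confirm that the indicator responds, though it may oversupply Tas. I will report red titer and green share, without calling the remainder latent.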